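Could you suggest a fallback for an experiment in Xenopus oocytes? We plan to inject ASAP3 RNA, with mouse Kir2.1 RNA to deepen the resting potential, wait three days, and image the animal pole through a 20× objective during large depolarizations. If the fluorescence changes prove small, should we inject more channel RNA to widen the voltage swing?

Before raising the dose, consider that the protein setting your baseline shares a membrane with the protein reporting it. A helper placed so close to a detector may change how it responds, and then adding more can cost more sensitivity than it gains in stimulus.

Your helper has that record. In HEK293T cells, Kir2.1 roughly halves ASAP3's response and shifts its midpoint positive, even under clamp, probably through direct contact. Suppression grows with expression and needs no conduction. In oocytes this is only a suspicion, but extra RNA could weaken the signal and persuade you to abandon a usable sensor.

I would first use two-electrode clamp to step oocytes from −120 to +80 mV, comparing sensor alone, sensor with Kir2.1, and sensor with nonconducting Kir2.1-V302M. Normalize each curve to −120 mV. If both channels shrink the response, that points to interference and away from clamp error. In that case try chicken Kir2.2, titrate its RNA against measured resting potential, and repeat the comparison before adopting it.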